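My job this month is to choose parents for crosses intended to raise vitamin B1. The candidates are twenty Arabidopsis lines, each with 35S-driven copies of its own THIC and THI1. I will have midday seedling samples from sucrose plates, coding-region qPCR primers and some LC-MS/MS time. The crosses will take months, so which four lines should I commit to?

Normally I would cross the lines with the most transcript, but that could exclude my best parents. With these two transgenes together, totals can look like wild type while free thiamin climbs more than tenfold. The plant presumably compensates by lowering native expression.

I will run transgene-specific qPCR beside the totals, checking that wild type stays blank. Every line expressing both transgenes then gets separate measurements of thiamin, its monophosphate and its pyrophosphate, since expression does not promise yield. I will cross the four with the highest summed B1.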